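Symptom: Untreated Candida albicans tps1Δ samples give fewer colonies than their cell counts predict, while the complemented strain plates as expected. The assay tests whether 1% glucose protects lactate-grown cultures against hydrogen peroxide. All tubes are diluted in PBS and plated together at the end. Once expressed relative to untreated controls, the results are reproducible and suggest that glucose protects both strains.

Likely cause: PBS can kill this mutant within 20 minutes, probably osmotically. With d as the fraction surviving dilution, measured survival = true survival × d(stressed)/d(unstressed). Unequal losses therefore persist after normalization and can mimic protection.

Confirmation: Hold samples from each condition in PBS, growth medium and 1 M sorbitol for your longest bench delay. Plate them and compare recovery against medium.

Remedy: Unless it recovers poorly, use sorbitol for all quenches, washes and dilutions of both strains. Repeat with prototrophic strains and gentler mutant peroxide doses before judging trehalose dispensable.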